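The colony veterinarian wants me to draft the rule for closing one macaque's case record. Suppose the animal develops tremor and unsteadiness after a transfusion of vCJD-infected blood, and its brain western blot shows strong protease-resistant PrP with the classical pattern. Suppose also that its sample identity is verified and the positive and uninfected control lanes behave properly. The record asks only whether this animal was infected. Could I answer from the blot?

Bands like these appear when abnormal PrP has accumulated in the brain and survives the protease digestion that removes the normal protein. With the right sample and sound controls, they demonstrate prion infection.

The trouble with blots in transfusion work concerns negative results. Over half of the mice and macaques that become neurologically ill after intravenous vCJD blood have negative brain and spleen blots, and at least some carry prions. If I were clearing an animal or calculating a group's attack rate, I would need clinical signs, cord immunohistochemistry and blinded brain and cord histology, with healthy survivors and equally old controls given uninfected blood.

Here, though, the brain is clearly positive, and the question concerns this macaque alone. Cord findings might describe its disease more fully, but no staining result or lesion score could reverse the answer. The result would tell me nothing about any blot-negative companions, and I am not being asked about them. I will have the record marked as infected, with the blot and its controls attached.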